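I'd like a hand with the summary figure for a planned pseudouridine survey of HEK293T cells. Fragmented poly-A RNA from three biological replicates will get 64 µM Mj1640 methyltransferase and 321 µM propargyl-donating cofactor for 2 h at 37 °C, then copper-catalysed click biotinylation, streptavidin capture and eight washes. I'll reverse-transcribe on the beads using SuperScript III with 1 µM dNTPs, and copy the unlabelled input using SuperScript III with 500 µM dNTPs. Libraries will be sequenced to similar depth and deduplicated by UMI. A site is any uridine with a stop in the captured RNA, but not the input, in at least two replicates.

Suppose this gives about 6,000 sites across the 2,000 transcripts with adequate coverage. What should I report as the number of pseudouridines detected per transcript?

Let's write 6,000 divided by 2,000 on the board, which gives three, and ask what we have counted. We want the biotin adduct to be the only reason a stop appears in one library and not the other. But we have also copied the captured RNA on beads, with 500-fold less dNTP.

At 1 µM dNTPs, SuperScript III is starved. That helps it stop at an adduct, but also makes it stall at hairpins, difficult sequences and 2′-O-methylated residues. At 500 µM it reads through most of these, so the input cannot cancel them. Because these stalls depend on the template, they recur across replicates and survive UMI deduplication.

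Could capture rescue us? Eight washes should remove much of the unlabelled RNA, but even a correctly captured fragment offers many ordinary uridines at which to stall before the enzyme reaches the adduct. Just one false stop per transcript would account for a third of our total. With no threshold for stop strength, that is quite plausible, and false calls could outnumber real ones.

So we should not report three pseudouridines per transcript. We have three candidate stops per adequately covered transcript, and the true number cannot be recovered from this comparison. Let's copy the input at 1 µM dNTPs too, ideally tethered to beads through an end biotin, and take unmodified in vitro transcribed RNA through the whole procedure to expose off-target labelling and capture. We can then count stops enriched over both controls and check a subset by an independent method such as bisulfite sequencing.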